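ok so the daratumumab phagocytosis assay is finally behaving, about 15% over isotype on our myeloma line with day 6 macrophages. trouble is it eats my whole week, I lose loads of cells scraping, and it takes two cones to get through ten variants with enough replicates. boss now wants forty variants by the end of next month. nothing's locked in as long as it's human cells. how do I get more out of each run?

I'd move to 96-well imaging so you never scrape again. Seed monocytes straight into the assay plates at about 30,000 per well in 50 ng/mL M-CSF. On day 6, add pHrodo-labeled myeloma cells at two to three per macrophage and image over 2 to 4 hours, normalizing to macrophage count. Check that dara still gives you a clear window before committing.

Screen all forty at two concentrations, one near dara's EC50 and one saturating, in triplicate. That's 240 wells, or four to five plates with controls and roughly 10 to 15 million monocytes, well within one cone. Put dara and isotype on every plate, repeat with three donors, and save full curves for the best six to eight. Freeze spare monocytes in run-sized vials so that later runs start with a thaw.

If you have no imager, grow the macrophages on UpCell dishes or lift them with Accutase, then run 20,000 per well in low-attachment U-bottom plates by flow.

If time matters most, thawed monocytes rested overnight skip differentiation, but your myeloma line may be too big for them to engulf, which would make good variants look inactive. Results with lines vary between labs, so first run dara on monocytes and macrophages side by side, and check under the microscope that whole cells go in. THP-1 cells remove the cones altogether, but they take up whole cells poorly and largely lack CD16, so they can misrank Fc variants. Either way, confirm your finalists on macrophages.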